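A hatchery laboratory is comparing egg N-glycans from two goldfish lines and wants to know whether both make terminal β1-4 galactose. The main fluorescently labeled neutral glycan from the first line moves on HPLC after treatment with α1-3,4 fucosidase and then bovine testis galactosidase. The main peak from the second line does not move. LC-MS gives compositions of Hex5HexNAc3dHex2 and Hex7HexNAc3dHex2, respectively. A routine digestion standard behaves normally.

**Question 1. Does the second line's glycan lack terminal β1-4 galactose?**

The digests cannot tell us. A Galβ1-4Gal ending, known from zebrafish eggs, survives bovine galactosidase and protects the neighboring fucose from removal. Whether these goldfish make it must be tested. A routine standard checks cleavage of galactose from GlcNAc only.

**Question 2. What do the compositions suggest?**

Assuming one core GlcNAc, three mannoses and two Lewis x antennae account for five hexoses. The second glycan has two more, enough to cap both antennae and explain its double resistance. Extra mannose remains possible, so seek a Hex2HexNAc1dHex1 antenna fragment by MS/MS.

**Question 3. How should the laboratory reach a verdict?**

It should validate a β1-4-specific galactosidase on known Galβ1-4Gal, then run that enzyme, fucosidase and galactosidase in order, with inactive-enzyme controls. Each capped antenna should lose 162, 146 and 162 Da. Methylation analysis and NMR can substitute. Meanwhile, the second glycan is "resistant, unresolved." The first also needs a linkage-specific check, because the bovine enzyme cleaves β1-3 too.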